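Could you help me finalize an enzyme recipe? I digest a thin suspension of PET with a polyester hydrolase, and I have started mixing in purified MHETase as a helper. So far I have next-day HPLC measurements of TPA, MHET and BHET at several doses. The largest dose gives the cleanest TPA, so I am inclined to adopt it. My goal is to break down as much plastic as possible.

Cleaner TPA can hide slower breakdown. Free helper can interfere even at low doses, while removing inhibitory MHET helps only once it would have built up. More helper may thus mean less conversion on day one, with a middle dose winning only on day two.

Findings vary between labs, so test your pair. Hold the hydrolase constant, add helper at molar ratios of 0, 1:6, 1:3, 1:2 and 1:1, and sample every 12 hours through 48. Sum the moles of all three products and divide by the matching helper-free sum. Adopt whichever dose scores highest when you intend to harvest, even zero.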